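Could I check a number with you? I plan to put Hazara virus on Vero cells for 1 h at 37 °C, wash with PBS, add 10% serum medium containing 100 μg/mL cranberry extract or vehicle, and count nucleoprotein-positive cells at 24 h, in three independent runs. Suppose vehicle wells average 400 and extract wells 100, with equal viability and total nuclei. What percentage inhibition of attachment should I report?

The arithmetic is 1 − 100/400, or 75%, but I need to work out which step that number belongs to. The virus has 60 minutes on the cells at 37 °C with no extract present. Binding happens throughout that hour, and endocytosis typically follows within minutes to tens of minutes. The PBS wash then removes most unbound virus. So when the extract arrives, both sets of wells have had the same attachment, and much of the bound virus is probably already inside. The extract overlaps with none of the adsorption period and with roughly 23 hours of what follows.

Could it still strip off or inactivate particles left on the surface? To explain the whole drop, at least three quarters of the eventually infectious particles would have to remain exposed after a warm hour. That seems unlikely, and it would still be an effect after binding.

I also have to consider what a positive cell requires: fusion, transcription, replication and enough nucleoprotein to cross the staining threshold. Slowing any of these could lower the count without changing viability or total nuclei. A first round of progeny may also emerge within 24 hours, so in liquid medium the extract could limit secondary infection. Blocking progeny attachment could contribute, but to explain everything, about 300 of the 400 control positives would have to be secondary infections, and this count cannot tell me that.

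I would therefore report no percentage inhibition of attachment. The result is a 75% reduction in nucleoprotein-positive cells at 24 hours with 100 μg/mL extract added after adsorption. To measure attachment, I would have extract or vehicle present during an hour of binding at 4 °C, wash cold, and immediately quantify cell-associated viral RNA, checking that extract carryover does not inhibit the RT-qPCR.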